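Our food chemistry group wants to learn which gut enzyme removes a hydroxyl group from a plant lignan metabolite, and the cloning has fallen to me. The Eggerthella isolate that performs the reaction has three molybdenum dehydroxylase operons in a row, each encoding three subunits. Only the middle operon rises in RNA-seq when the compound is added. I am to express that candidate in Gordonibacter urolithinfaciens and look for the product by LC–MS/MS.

Cloning just the middle operon could make me reject the right enzyme. Eggerthella-type subunits can accumulate in Gordonibacter yet do nothing without their accessory proteins.

Normally I would take every neighbor that responds to the substrate, however odd its annotation. A tandem array calls for one more step, because its enzymes may share accessory genes that are always transcribed and never appear among the induced hits. I will inspect both ends of the array, compare related clusters to locate the boundaries, and take the entire shared block, hypothetical genes included. I will not borrow a block from another locus, since these sets cannot be assumed interchangeable.

My first construct will join that block to the candidate operon, its induced neighbors and its regulators, under native control. If I later switch to cumate induction, I will verify that the accessory genes are still transcribed.

The gene-by-gene evidence comes only from the dopamine locus in one host. To learn what mine requires, I must first see product above an empty-vector control and then delete genes individually.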